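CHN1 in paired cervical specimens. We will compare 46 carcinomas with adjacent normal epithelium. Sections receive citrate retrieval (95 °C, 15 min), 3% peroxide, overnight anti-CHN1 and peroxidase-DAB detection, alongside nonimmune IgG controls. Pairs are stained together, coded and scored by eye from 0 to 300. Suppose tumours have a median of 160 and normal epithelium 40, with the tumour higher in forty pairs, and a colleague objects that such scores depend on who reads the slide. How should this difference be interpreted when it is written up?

Readers do differ in where they draw the lines between weak, moderate and strong staining, and two might disagree by roughly a few tens of points on a section. To create this result, though, their error would have to favour tumour consistently and by a large amount. A generous or severe reader shifts both members of a pair in the same direction, and staining them together does the same for batch variation. Coding cannot hide malignant morphology, so expectation could nudge a borderline call, but a 120-point gap is equivalent to more than a full intensity grade in every cell. Random disagreement could reverse a few close pairs, but would hardly put the tumour higher in 40 of 46 (sign test, p < 0.001).

Another reader would give somewhat different numbers and reach the same conclusion. The write-up should describe the scoring method, give the paired comparison and state that CHN1 immunoreactivity is substantially higher in cervical carcinoma than in adjacent normal epithelium, with median scores of 160 versus 40 and higher tumour staining in 87% of pairs.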